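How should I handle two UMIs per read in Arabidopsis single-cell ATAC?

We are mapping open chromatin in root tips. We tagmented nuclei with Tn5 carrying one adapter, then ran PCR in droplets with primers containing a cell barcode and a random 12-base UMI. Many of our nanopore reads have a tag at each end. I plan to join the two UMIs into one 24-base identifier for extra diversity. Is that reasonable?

Your single adapter makes each strand's ends complementary, so the strand can probably fold back and copy its own barcode and UMI. Expect most doubly tagged reads to carry one UMI twice, so joining adds little diversity. These are normal reads, and you should keep them.

Reverse-complement one tag and calculate the edit distance between UMIs. Choose a cutoff that UMIs shuffled within a cell rarely pass, and let pairs within it correct each other's errors. Keep other reads without merging their UMIs. Roughly four-fifths may match, but that expectation comes from mammalian cells on one platform, so measure yours.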